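A polymer film only nanometres thick can turn an electrode into a sensor. Target molecules lodge in its cavities and reduce the current from a dissolved probe. Choose a fast probe that the film barely hinders, though, and the current stays high despite binding, probably because that probe transfers electrons farther and escapes the film's repulsion.

The difficulty reaches beyond electrochemistry. When a test makes its outcome too easy to achieve, a real obstacle may leave no trace.

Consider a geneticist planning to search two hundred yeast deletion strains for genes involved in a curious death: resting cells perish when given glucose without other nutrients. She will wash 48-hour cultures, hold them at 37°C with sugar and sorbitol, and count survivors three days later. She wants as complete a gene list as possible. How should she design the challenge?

She too hopes to detect an obstacle by a fall in output, and a process with force to spare can overrun obstacles. Each deletion is like a bound molecule, death is the current, and abundant sugar is the probe that gets through regardless. The resemblance is one of logic only, but it warns that her list could come out short.

Yeast supplies the particulars, so far from one strain background. Killing levels off near 10 mM glucose. The conventional 2%, eleven times as much, kills no more normal cells but can conceal a thousandfold survival advantage, perhaps by bypassing individual death pathways.

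She should therefore try her parent strain at 0, 2, 4, 6, 8, 10, 20 and 110 mM, keeping age and density fixed. She should screen at the lowest dose that achieves full killing, with 110 mM alongside, and report protection found only in low glucose as dose-dependent.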